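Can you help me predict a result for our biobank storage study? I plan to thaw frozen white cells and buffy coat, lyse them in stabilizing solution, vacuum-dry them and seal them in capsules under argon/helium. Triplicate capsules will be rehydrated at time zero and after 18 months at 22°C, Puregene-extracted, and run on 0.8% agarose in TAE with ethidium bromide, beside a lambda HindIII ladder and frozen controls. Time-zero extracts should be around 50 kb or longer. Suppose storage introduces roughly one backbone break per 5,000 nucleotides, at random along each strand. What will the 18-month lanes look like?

Let's draw two strands and scatter breaks along each, about 5,000 nucleotides apart. A 50 kb duplex collects roughly twenty nicks. It is tempting to predict a smear around 5 kb, but our TAE gel keeps the DNA double-stranded, so the opposite strand bridges each nick. The molecule only falls apart where two breaks lie nearly opposite each other.

How often does that happen? Let's allow roughly ten base pairs on either side. Each nick then has about a 20 in 5,000 chance of an opposing partner, giving us around one double-strand break per 1.25 million base pairs. Only about 4% of 50 kb molecules would be cut. Even a window five times wider leaves most of them whole, and 0.8% agarose barely resolves sizes above about 20 to 30 kb anyway.

Could extraction expose the nicks? Puregene uses detergent lysis, salt precipitation of protein and alcohol precipitation of DNA, none of which normally separates the strands. Warm rehydration may release short overlaps, and pipetting may shear nicked DNA somewhat more easily. But our overlaps are typically thousands of bases long, so we would expect a little trailing at most.

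The 18-month lanes should therefore look much like the time-zero and frozen controls, with a compressed high-molecular-weight band at or above the 23.1 kb lambda band and little extra smear. That appearance would hide substantial damage, so we could not take it as evidence that the strands survived intact. To see the breaks, we should run the same samples and ladder on an alkaline agarose gel, then neutralize and stain. The stored DNA should give a broad smear with a number-average length near 5,000 nucleotides, or somewhat less if alkali-labile sites have also accumulated, while the controls remain much longer.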